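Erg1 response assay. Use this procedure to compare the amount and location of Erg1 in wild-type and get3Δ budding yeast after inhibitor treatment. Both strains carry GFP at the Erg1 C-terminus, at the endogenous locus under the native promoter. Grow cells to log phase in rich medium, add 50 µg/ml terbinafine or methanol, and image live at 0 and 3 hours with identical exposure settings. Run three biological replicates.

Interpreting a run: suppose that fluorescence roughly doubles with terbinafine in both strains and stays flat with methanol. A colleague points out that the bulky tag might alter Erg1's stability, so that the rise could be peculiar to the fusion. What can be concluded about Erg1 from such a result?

For this result to mislead you despite a flat methanol control, the fusion would have to respond to terbinafine in a way that native Erg1 does not. Your controls cannot see that directly, because every sample carries the tag. However, a tag that merely lengthened or shortened the protein's life would shift the baseline in treated and untreated cells alike. It could change the size or timing of a response, but would not ordinarily create one.

The most plausible way for it to do so is that an unusually stable fusion, or GFP left after its breakdown, accumulates as the drug slows growth. To explain a doubling in three hours, growth would have to nearly stop early while synthesis continued at almost its full rate. Some contribution is possible, but there is a much more direct explanation. Inhibiting Erg1 depletes downstream sterols, which activates ERG gene transcription through Upc2 and Ecm22, and lowering lanosterol reduces Erg1 degradation through Doa10. Your construct retains the native promoter, and both feedbacks predict a rise. If the tag impaired regulated degradation, it would more likely blunt that rise. Fluorescence in the ER and lipid droplets, rather than the vacuole or diffuse cytosol, would also argue against free GFP.

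The tag deserves more caution for targeting claims, since it sits next to Erg1's C-terminal membrane-binding region. Similar total fluorescence would not establish that the protein reaches the same place in both strains in any case, so location needs its own analysis.

You can reasonably conclude that terbinafine raises Erg1 abundance, about twofold as reported by the fusion, and that this increase does not require Get3. The assay does not separate increased synthesis from reduced turnover. An immunoblot of untagged Erg1 would be useful if you need the exact native fold change, but the conclusion need not wait for it.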